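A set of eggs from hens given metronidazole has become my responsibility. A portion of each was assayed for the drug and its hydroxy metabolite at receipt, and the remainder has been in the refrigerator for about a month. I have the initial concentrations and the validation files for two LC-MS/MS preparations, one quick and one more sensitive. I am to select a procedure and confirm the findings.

A hurried rerun could declare some of these eggs negative and cast doubt on perfectly good initial results. These residues decline at 4 °C. After a month, readings may be roughly two and a half to four times too low, and weak peaks may vanish. My quality controls would still pass, since neither a fresh spike nor a deuterated standard added at extraction has spent that month in the egg.

First, I will homogenise what remains of each egg and freeze single-use portions at −20 °C today. That should hold the present levels for a month, although it restores nothing.

Next comes the calculation that decides the procedure. I will multiply each initial metronidazole result by 0.40 and each hydroxymetronidazole result by 0.25, and compare those estimates with the quantification limits. The quick preparation is acceptable only if both compounds clear its limits with room to spare. If either is close or below, I need the sensitive preparation.

I will then set matrix-matched calibration levels from below the smallest estimate to above the largest initial value, staying inside the validated range.

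Before committing the whole set, I will run a few portions in replicate against fresh standards. Dividing each new result by its initial value will show how much these particular eggs have retained, while I can still change preparation. This matters because the evidence behind the factors is thin, and loss may vary with concentration and between intact and blended egg.

Finally, I will report the concentrations as measured, alongside the time spent at each temperature. I will not scale them up using planning factors. Any negative will carry a note that it does not establish the absence of residues at receipt. The next delivery goes into the freezer on the day it comes.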